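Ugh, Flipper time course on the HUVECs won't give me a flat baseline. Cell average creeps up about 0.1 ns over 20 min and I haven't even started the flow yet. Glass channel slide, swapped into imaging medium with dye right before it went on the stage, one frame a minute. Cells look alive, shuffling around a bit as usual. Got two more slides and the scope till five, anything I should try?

My best bet is that the dye is still equilibrating, since you added it just before imaging. Flipper keeps partitioning into the membrane for a while, and the lifetime can drift as it does. The medium swap also gives HUVECs a shear pulse and a temperature change to recover from. Put the next slide in dye now, at your usual concentration (typically 1 µM), and give it 30 to 45 minutes at 37 °C, with the last 15 on the stage and the tubing connected.

Meanwhile, plot intensity against time for the run you have. If counts rise along with lifetime, that points to loading. Take a few more frames on that slide too, as it may have levelled off and still be usable.

The next suspect is temperature or focus settling. Cooling lengthens the lifetime, and an unheated immersion objective draws heat straight through the glass, so check the heater and prewarm the medium. Focus drift changes which membranes you sample, so compare your first and last frames and use the focus lock if you have one.

Light exposure is less likely, but easy to test by moving to an unimaged field. If that reads like your first frame, the imaging is responsible, so halve the power or image every two to three minutes. If it reads like your last, the whole slide is drifting.

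Start the flow once you have ten minutes with no trend beyond about 0.02 to 0.03 ns. Use identical medium in the reservoir, including dye and serum concentrations, because serum binds Flipper and a mismatch can look like a shear response. Stagger the staining of the last slide so both get the same incubation.

If the second slide still creeps, record a 15 minute baseline and run the flow anyway, then use the third as a no-flow control with matching timing. That gives you a drift curve to compare against before five.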